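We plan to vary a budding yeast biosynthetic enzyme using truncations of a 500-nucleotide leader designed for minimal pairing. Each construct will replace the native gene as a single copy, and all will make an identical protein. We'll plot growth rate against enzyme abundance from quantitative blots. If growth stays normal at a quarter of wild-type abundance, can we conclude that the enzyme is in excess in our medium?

Best answer: Plasmid copy variation is the usual objection, but chromosomal replacement disposes of it.

A subtler feature is that you're using increasing amounts of an optimised sequence, so anything the optimisation enriched increases too. Unpaired leaders can accumulate cytosine-rich motifs, which probably depress yeast translation and make length seem costlier than it is. That may well happen in your strains.

It misleads, however, only when the reduction is attributed to length. Your horizontal axis is measured enzyme, and a quarter as much is a quarter as much whether motifs, cap ends or distance lowered it. So yes, that result would show excess enzyme for growth in that medium. Use the truncations as planned.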